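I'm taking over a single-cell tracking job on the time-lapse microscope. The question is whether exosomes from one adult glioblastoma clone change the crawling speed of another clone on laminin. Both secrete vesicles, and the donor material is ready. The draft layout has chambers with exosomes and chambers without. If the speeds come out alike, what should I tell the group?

A quick "inactive" could dismiss working material. Sibling exosomes don't detectably affect untreated diffuse midline glioma spheroids' migration, but they partly restore it under GW4869, which curbs exosome release. I can't assume that carries over to tracked glioblastoma cells, so I'll test it.

I need a dose that cuts release without harming viability, then parallel DMSO and drug chambers, each with and without exosomes. If exosomes add clearly more speed under the drug, I'll report activity in inhibited cells. I'm booking the microscope for all four conditions.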